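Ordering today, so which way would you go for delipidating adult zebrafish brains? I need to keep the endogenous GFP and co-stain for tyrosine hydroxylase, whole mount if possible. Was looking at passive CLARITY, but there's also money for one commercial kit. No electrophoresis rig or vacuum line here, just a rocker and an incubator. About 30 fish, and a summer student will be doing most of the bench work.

I'd go with CUBIC and spend the kit money on CUBIC-L and CUBIC-R+(M) from TCI. It preserves GFP well, works with whole-mount antibodies and needs only your rocker and incubator. For a student, changing ready-made solutions is also much easier than getting hydrogel to polymerize consistently.

Fix overnight in 4% PFA at 4 °C, dissect off any pigmented membranes and wash well in PBS. Delipidate in half-strength CUBIC-L overnight, then full strength for two to four days at 37 °C, rocking in a few mL per brain and changing it every other day. Wash for a day in PBS, then block overnight in 5% donkey serum with 0.5% Triton and 0.02% azide.

Start with anti-TH at 1:200 to 1:500 for five days at room temperature, wash for a day, and give an Alexa 647 secondary at 1:500 for three to four days. Wash again, postfix in 1% PFA for a few hours and rinse. Finish with a day in half-strength CUBIC-R+ and one or two at full strength, and image in that medium. Allow about three weeks, keeping everything dark.

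Choose a TH antibody with published zebrafish use, bearing in mind that most detect TH1 much better than TH2. Order chicken anti-GFP and its secondary too, in case your line is dim. Check that your objective has around 2 mm of working distance and suits an index of about 1.52.

Have the student run three or four brains first, photographing GFP before and after delipidation and checking that TH reaches the deep posterior tuberculum. Warn them that the brains turn opaque again in PBS, which is normal, and almost vanish once cleared, so use one per tube.

Passive CLARITY is worthwhile if you need repeated rounds of staining, and it can be done without vacuum by filling tubes to the brim. If TH penetration disappoints, halve the brains sagittally or use iDISCO+, where you'd rely on anti-GFP.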